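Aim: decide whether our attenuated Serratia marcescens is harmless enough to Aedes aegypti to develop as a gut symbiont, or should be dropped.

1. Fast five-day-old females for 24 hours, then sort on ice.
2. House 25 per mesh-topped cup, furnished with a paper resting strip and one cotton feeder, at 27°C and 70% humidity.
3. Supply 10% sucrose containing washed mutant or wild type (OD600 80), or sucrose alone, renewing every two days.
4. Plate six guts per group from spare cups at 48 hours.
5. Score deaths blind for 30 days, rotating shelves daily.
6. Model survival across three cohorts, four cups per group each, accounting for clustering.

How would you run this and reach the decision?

The decision depends on whether excess deaths reflect bacteria in the gut or something happening in the feeder. An OD600 of 80 represents, very roughly, tens of billions of cells per millilitre, and Serratia marcescens ferments sucrose. Over two days at 27°C, that biomass could consume much of the sugar and leave an acidic, unpalatable slurry. Each cup has only one feeder, so already fasted females would have no other food or water.

They could therefore die of starvation or dehydration even if the mutant were harmless. The controls would not expose this. The sucrose group would thrive on unspoiled food, the wild-type group would die as expected, and gut plating at 48 hours could confirm colonisation from the first meal. Mutant deaths would then be read as residual virulence, and a useful strain might be dropped. A heat-killed control would not settle the matter, because dead cells do not ferment sugar.

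Chilling and fasting are lesser concerns because all groups share them. Washing removes most carried-over medium and secreted products, while shelf rotation and the clustered analysis address cup effects. Continuous dosing does, however, prevent any distinction between stable residence and repeated ingestion. Shortening exposure would solve the feeder problem, but good survival could then simply mean that the mutant had been cleared.

The experiment should run with two changes. First, offer the bacteria for only a few hours after the fast, then give every group fresh feeders of sterile sucrose. Second, extend gut plating from spare cups to about days 10, 20 and 30. Continue development if the mutant persists, wild type shortens survival, and the confidence interval excludes a meaningful survival cost against sucrose alone. Drop it if substantial excess mortality remains on clean food, and treat clearance as leaving safety unproven. Feeder spoilage seems very likely under the original plan, although how many deaths it would cause is less certain.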